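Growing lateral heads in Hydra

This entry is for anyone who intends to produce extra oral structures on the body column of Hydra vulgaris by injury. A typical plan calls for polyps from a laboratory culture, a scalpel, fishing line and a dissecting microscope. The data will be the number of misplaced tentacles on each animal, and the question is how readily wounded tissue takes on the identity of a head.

1. Choose Basel or 105. AEP forms no ectopic oral structures here, although all three induce Wnt genes.
2. Remove head and foot, because intact animals do not respond.
3. Immediately insert 0.3 mm line transversely at mid-body for 12 hours, to keep the wound open. Exclude animals that heal around it.
4. Count ectopic tentacles on day four, since early expression cannot predict them.
5. Pilot any other stock beside Basel, your positive control. Keep it if it responds, switch if only Basel does, and check technique and culture if neither does.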